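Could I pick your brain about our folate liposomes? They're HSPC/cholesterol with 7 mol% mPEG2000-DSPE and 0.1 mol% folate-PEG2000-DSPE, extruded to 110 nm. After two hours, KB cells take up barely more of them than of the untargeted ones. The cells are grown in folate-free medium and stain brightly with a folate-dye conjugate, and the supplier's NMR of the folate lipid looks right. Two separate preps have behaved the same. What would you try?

I'd put the folate on a longer spacer. With both lipids on PEG2000, your small amount of folate is probably hidden in the surrounding brush. Try folate-PEG3400-DSPE or folate-PEG5000-DSPE at 0.1 and 0.5 mol%, and lower the mPEG2000-DSPE to 4 or 5 mol%.

For a quick test, post-insert the longer lipid into your untargeted liposomes for an hour at 60 °C, checking for leakage if they're loaded. While it's on order, make a batch with 0.5 mol% of your present folate lipid and no mPEG. Good binding would show that the lipid works and the formulation is at fault.

Compare them after an hour at 4 °C for binding and two hours at 37 °C for uptake, each with and without 1 mM free folic acid. The signal that folic acid blocks is your real targeting. Use a non-exchanging label such as DiD and wash well, since high background can hide a modest gain.

If even the mPEG-free batch fails, check incorporation, because folate lipid dissolves poorly in chloroform alone and can be lost before or during extrusion. Dissolve some purified liposomes and look for folate absorbance near 285 nm against an untargeted blank. If it's low, cast the film from chloroform/methanol or switch to post-insertion.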